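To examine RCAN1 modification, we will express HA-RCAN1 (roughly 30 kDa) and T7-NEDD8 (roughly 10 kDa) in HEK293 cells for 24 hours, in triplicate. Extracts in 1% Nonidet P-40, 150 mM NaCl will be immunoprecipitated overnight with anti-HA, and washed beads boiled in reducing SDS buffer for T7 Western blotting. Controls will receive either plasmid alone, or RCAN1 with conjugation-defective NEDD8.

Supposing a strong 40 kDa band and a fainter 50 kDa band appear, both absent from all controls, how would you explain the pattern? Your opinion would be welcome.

The bands must be recovered through HA, react with anti-T7 and survive boiling in reducing SDS. Their dependence on conjugation-competent NEDD8 points to covalent attachment, and their sizes match RCAN1 plus one NEDD8 (30 + 10 kDa) and plus two (30 + 20 kDa).

One alternative is a neddylated binding partner, since Nonidet P-40 preserves many complexes. That partner would have to be recovered efficiently and happen to be about the same size as RCAN1. Cullins, the dominant NEDD8 substrates, run at roughly 90 kDa or above and cannot explain either band. A smaller partner is possible, but requires a coincidence that direct modification does not.

Antibody heavy chain also runs near 50 kDa and could be detected by the secondary antibody. However, every control immunoprecipitation contains the same anti-HA antibody, so the absence of that band from the controls dismisses this explanation.

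The likeliest reading is that the strong 40 kDa band is mono-neddylated RCAN1 and the fainter 50 kDa band is a less abundant form carrying two NEDD8 molecules. Size alone cannot distinguish two singly modified lysines from a two-unit chain on one lysine, which would require site mapping or lysine mutants. The conclusion applies to these overexpression conditions, and both bands would be expected to persist if the immunoprecipitation were repeated after denaturing lysis.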